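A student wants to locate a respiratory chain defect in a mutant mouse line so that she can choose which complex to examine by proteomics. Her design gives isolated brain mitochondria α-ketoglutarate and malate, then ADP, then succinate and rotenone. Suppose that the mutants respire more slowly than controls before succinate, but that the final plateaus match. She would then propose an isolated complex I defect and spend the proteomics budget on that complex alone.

**1. Would the matching plateaus clear complex II?**

They would not. In mouse brain mitochondria, an α-ketoglutarate/malate start cuts the subsequent succinate rate by some 40% or more relative to a glutamate/malate start, despite rotenone. It can erase a visible group difference of about a fifth. Oxaloacetate inhibition of complex II, or competition by α-ketoglutarate for succinate transport, may underlie the drop.

**2. Could she rescue the comparison by calculation?**

She could not. Multiplying two equal rates by the same factor leaves them equal. Respiratory control ratios are no substitute, because phosphorylating and non-phosphorylating rates can decline together. Her plateaus should be reported only as succinate respiration with α-ketoglutarate and malate present.

**3. What should she do before choosing a target?**

She should run both genotypes again with 10 mM glutamate and 2 mM malate and no α-ketoglutarate, add ADP, succinate and rotenone, and compare the absolute plateaus. A lower mutant rate would mean that the defect extends to succinate-linked respiration. She should hold the budget until those runs are done.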